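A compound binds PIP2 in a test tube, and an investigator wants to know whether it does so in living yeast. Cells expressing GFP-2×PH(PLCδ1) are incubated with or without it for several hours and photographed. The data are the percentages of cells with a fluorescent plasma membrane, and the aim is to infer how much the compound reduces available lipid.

The reporter is itself a tight PIP2 ligand. A cell scores positive while enough reporter stays bound, so abundant lipid probably lets it withstand a weaker competitor. With almost no lipid, little labeling remains to lose. Sensitivity should therefore peak in between. Reach that range with myristoylated PI3K p110α, and calculate D = untreated percentage − treated percentage. Sequestration predicts D(active) > D(kinase-dead). Likewise, soluble p110α, harmless alone, should increase growth inhibition by the compound. This reasoning rests on neomycin alone, and excluding depletion requires measuring total PIP2.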